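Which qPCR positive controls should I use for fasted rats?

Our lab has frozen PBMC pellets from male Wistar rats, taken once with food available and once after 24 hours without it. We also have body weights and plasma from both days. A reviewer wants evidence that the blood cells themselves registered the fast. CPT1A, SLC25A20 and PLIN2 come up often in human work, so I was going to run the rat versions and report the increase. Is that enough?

I would not count on an increase. Those PPARα targets already fail to transfer from humans to mice. After a 24-hour fast, mouse PBMCs have less Plin2 and no clear gain in Cpt1a or Slc25a20, for reasons that remain unsettled. A similar result in your rats would not prove that the cells were unresponsive.

Repression of the SREBP-1 lipid synthesis pathway, which follows falling insulin, travels better between species. In mice, you confirm the response by showing that Srebf1, Insig1 and Scd1 decrease. Make their rat counterparts your first candidates. Even the mouse findings are mixed between labs, and they do not establish what rats do, so you need to validate them:

1. Verify the fast from weight loss, lower glucose and insulin, and higher β-hydroxybutyrate.
2. Run both gene sets on a few pairs, making sure that fed signals leave room to detect a drop.
3. Compute 2^(−ΔΔCt), where ΔCt is target minus mean reference Ct and ΔΔCt is fasted minus fed. Values below one indicate a decrease.
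4. Fix your panel, then confirm it across the remaining animals.

If nothing moves, look at baseline feeding, assay sensitivity and cell composition.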